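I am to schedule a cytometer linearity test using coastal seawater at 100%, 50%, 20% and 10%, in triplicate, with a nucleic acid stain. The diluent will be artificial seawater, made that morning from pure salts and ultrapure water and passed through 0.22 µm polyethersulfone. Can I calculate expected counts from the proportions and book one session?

I am trusting a cleanup, and cleanups act selectively. Brain scans stripped of corrupted frames can look clean while results still depend on what was removed. Similarly, filtered coastal water keeps about a tenth of its prokaryotes, a small-celled and taxonomically distinct set, so a 10% mixture made with it holds about twice the expected count.

That requires a native community upstream of the filter, however, and my diluent never had one. All the marine cells come from the whole water. I will multiply the undiluted count by 0.5, 0.2 and 0.1, and book one session for the twelve tubes and ordinary instrument blanks.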